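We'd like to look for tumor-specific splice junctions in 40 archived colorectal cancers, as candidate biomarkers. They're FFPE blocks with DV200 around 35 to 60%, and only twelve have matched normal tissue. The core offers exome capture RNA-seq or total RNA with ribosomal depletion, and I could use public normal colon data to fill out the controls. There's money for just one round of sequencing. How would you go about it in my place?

I'd use exome capture on all 40 tumors and the twelve normals. At those DV200 values it generally gives many more junction reads for the money, because depleted FFPE libraries are dominated by intronic sequence. Capture still finds novel junctions with one end in a targeted exon, but undersamples retained introns and unannotated genes. Choose total RNA if those are your priority, and budget for at least 100 million pairs each.

With only one round, protect the library stage. Macrodissect tumor-rich areas, treat with DNase, and use around 100 ng where possible, especially near DV200 35%. Ask for stranded libraries with UMIs, no further fragmentation, and 50 to 80 million 100-base pairs, mixing tumors and normals across batches. Have the core check a few good and poor samples in a shallow run first, since DV200 predicts library complexity imperfectly. Save RNA for validation.

Use public normals to exclude candidates, but keep them out of the statistical comparison, where preparation would be confounded with disease. GTEx and TCGA normal junctions are available through recount3. Favor GTEx transverse colon, because its sigmoid samples largely lack mucosa, and screen other tissues too, including blood.

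Trim adapters, align with two-pass STAR, filter each sample with EASTR, and extract junctions with regtools. EASTR removes probable false junctions made when STAR splits an unspliced read between nearby repeat copies. These can be canonical and recurrent, and are more common in intron-rich libraries, so they can look tumor-specific against public poly(A) normals.

Run LeafCutter on the twelve pairs for usage shifts, then screen all 40 tumors for recurrence. My starting filter would be five independent fragments and 5% local usage in at least four tumors, with near absence in normals. Absence only counts where the gene is well covered. Inspect survivors in IGV, discarding noncanonical junctions and those mapping ambiguously between paralogs. Don't discard for repeat overlap alone, since some of those junctions are real.

Validate the best ten to twenty by junction-spanning RT-qPCR with amplicons under 100 bases, and check recurrence in TCGA colorectal tumors. If money runs short, drop the poorest unmatched tumors before any normals.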